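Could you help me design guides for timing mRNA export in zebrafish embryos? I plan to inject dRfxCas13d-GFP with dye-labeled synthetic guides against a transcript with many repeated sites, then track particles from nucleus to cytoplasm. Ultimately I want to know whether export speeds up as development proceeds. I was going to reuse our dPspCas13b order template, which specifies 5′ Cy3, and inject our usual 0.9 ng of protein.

RfxCas13d guides have a 5′ repeat and a 3′ spacer, so your template would label the repeat. Whatever the mechanism, Cy3 on the dPspCas13b repeat abolishes labeling, and your protein might share that sensitivity. For dRfxCas13d, synthetic guides with 2′-O-methyl 3′-phosphorothioate (MS) on the 3′ spacer end work, with about 7 ng of protein per embryo. At that dose, compare 3′ MS plus Cy3, your 5′-Cy3 design and an unmodified guide, keeping spacer and guide amount constant. Judge GFP signal-to-noise and check spots by single-molecule FISH. Start with the 3′-modified, native-repeat guide as your export candidate.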